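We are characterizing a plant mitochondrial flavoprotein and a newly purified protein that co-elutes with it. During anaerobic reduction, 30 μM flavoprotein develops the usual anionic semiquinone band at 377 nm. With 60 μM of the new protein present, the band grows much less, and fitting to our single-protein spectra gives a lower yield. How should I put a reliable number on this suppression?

Freeze matched reaction endpoints with and without the new protein, and quantify both by electron paramagnetic resonance (EPR). Their difference is the number to report, and it may show no suppression. Association can reduce a semiquinone's absorbance even as more accumulates, which single-protein references would misread as a smaller yield.

Calibrate double integrals against standards of known spin concentration, keeping the settings identical and the power below saturation. Check the resting proteins for background, and exclude signals much narrower than the expected 13–15 G.

Next, find out what association does to the spectrum. Bring the flavoprotein to its highest 377 nm absorbance with dithionite under anaerobic conditions. Without adding more reductant, mix to 30 μM flavoprotein and 60 μM partner in a stopped-flow instrument. Compare with the two separate spectra, added together and adjusted for dilution. An immediate deficit suggests binding if the partner stays unreduced and the spin count holds.

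A deficit of 0.03 over 1 cm conceals 5 μM radical when Δε is 6 mM⁻¹ cm⁻¹. Such behavior is known from only one pair, so let your measurements establish its direction and size.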